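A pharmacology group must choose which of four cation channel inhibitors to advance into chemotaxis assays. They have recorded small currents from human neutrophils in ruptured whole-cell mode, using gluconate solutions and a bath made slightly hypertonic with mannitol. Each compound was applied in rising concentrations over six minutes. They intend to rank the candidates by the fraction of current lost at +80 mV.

A quick ranking could make a good inhibitor look weak or partial, because anion current may be growing while the doses rise.

**1. Where would that current come from in these solutions?**

Exchange with the pipette contents turns on LRRC8A-dependent channels within minutes, with no swelling required. Gluconate passes through them, at roughly a sixth of chloride's permeability, and its entry registers as outward current.

**2. How should the group obtain values worth ranking?**

They should repeat the series under amphotericin perforated patch, where this current is essentially absent, watching for spontaneous NADPH oxidase activity. If they need pipette chelators, they should put 100 µM NPPB in every bath and keep pipette ionic strength near 150 mM. NPPB can affect cation channels, so they must first test it on their target, preferably in perforated patch.

**3. What would show that contamination persists?**

Its size in gluconate is poorly established, so they should switch pilot cells to a chloride bath at six minutes, with free divalents unchanged and junction potentials corrected. A rise in outward current shows incomplete block.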